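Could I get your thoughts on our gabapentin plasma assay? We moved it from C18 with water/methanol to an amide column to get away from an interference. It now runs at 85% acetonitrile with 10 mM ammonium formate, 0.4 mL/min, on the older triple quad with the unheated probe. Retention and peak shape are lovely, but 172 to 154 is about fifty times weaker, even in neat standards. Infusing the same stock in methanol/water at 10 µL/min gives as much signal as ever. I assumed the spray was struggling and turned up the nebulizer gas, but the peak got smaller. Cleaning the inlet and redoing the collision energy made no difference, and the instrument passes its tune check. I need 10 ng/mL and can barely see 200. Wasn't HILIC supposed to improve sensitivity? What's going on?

My best bet is that your signal has moved to the acetonitrile adduct at 213. On an unheated probe, acetonitrile-rich eluent, fast flow and more nebulizer gas can all favour it over 172. This varies with source and analyte, so inject a strong standard through the column at 0.4 mL/min and scan Q1.

If 213 dominates, lower the nebulizer gas, increase drying and declustering, and run at 0.1 to 0.2 mL/min or split to 50 to 100 µL/min, watching both ions. If it persists, make it your precursor. Try 213 to 154 or 137, since solvent loss to 172 is less selective. Fix the source settings and calibrate against labelled gabapentin's adduct, because adduct yield varies. Recheck the interference and matrix effects, and confirm bias and CV within 20% at 10 ng/mL.

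Otherwise, compare equal concentrations infused in HILIC eluent and methanol/water at 10 µL/min.

1. If the eluent gives much less signal, the buffer may be competing for charge, cancelling HILIC's usual gain. Try 2 to 5 mM formate with 0.1% formic acid, rechecking the interference, or add 50:50 methanol/water with 0.2% formic acid after the column at 0.1 mL/min.
2. If the signal has moved to 194 (sodium), use fresh buffer in plastic. If 154 dominates Q1, lower the declustering voltage.
3. If both infusions are strong, reduce the flow as above.

Then retune with standard teed into the running eluent, adjusting nebulizer gas, probe position and spray voltage.

If you can't recover the twentyfold you need, borrow a heated source, or return to C18 and tackle the interference with mixed-mode cation exchange cleanup.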